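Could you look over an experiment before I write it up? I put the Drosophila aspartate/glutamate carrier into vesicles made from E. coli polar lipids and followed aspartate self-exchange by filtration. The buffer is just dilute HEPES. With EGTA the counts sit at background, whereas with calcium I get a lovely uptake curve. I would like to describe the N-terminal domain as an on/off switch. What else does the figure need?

It needs a repeat with magnesium on both sides of the comparison. Your lipids are negatively charged, and in such dilute buffer they seem to need divalent cations to remain stable. Calcium could therefore rescue uptake without switching anything in the protein. Make fresh vesicles with 5 mM EGTA and about 3 mM MgCl₂, keep magnesium in the washes, and assay with and without calcium at about 1.5 mM free Mg²⁺. Include a construct missing the N-terminal domain. If the difference vanishes, or the shortened protein responds equally, drop the switch claim.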